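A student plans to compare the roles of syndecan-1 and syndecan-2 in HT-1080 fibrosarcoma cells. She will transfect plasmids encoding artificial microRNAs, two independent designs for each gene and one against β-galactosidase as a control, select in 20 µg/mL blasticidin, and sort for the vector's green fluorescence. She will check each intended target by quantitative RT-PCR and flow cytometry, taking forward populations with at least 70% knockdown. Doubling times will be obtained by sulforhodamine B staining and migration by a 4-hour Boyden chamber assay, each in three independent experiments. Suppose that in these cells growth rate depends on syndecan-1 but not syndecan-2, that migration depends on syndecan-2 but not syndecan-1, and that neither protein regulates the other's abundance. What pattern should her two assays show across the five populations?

If this experiment misled despite satisfactory controls, the likeliest blind spot would be that each population is checked only for its intended target. A syndecan-1 microRNA that also lowered syndecan-2 would reduce migration and wrongly implicate syndecan-1. However, the genes share limited nucleotide sequence, mainly in the transmembrane and cytoplasmic coding regions, and strong silencing requires extensive pairing. Both independent designs would have to suppress the relative substantially to give a consistent false result. That is unlikely, and a single errant design would show up as disagreement. Regulation of one protein by the other is excluded by the premise.

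Slower growth could also masquerade as poorer migration. With a doubling time of roughly a day, however, cell number rises only about 12% in four hours, and the difference between populations would be smaller still. Selection and sorting are shared with the control.

The expected result is therefore a double dissociation. Taking each dependence as a positive requirement, both syndecan-1 knockdowns should show longer doubling times with control-level migration. Both syndecan-2 knockdowns should show normal doubling times with reduced migration. The β-galactosidase microRNA population sets the baseline for both assays, and the effects need not be proportional to the percentage knockdown.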